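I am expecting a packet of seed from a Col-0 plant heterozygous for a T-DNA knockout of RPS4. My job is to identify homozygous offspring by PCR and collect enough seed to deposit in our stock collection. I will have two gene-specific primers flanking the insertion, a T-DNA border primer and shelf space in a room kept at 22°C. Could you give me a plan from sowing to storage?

Your room is fine for all of this. Temperature matters when this knockout is scored for resistance. It withstands infiltrated DC3000(avrRps4) like wild type at 22°C, partly because SNC1 compensates, but is fully susceptible at 24°C. Results vary from lab to lab, so anyone measuring that resistance should check both temperatures with their own line. You, however, are reading DNA and collecting seed, and the insertion is there whether or not a backup is working.

1. Sow the seed with some wild-type Col-0, give it your normal cold treatment, and move it to the shelf. About a quarter of the offspring should be homozygous, so sow generously.
2. Label each plant, and extract DNA from a small leaf once the rosette can spare one.
3. Run two reactions per plant. The flanking primers detect the intact gene, and the border primer with the appropriate flanking primer detects the insertion. Include wild-type DNA and a water control.
4. Read the gel. An intact-gene band alone means wild type, both bands mean a heterozygote, and an insertion band alone means a homozygote. Repeat any sample with no bands, since a failed reaction tells you nothing.
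5. Confirm the homozygotes from a fresh extraction, because your call depends partly on a missing band.
6. Sleeve the chosen plants as they bolt, so that seed from neighbours cannot mix. Keep a wild-type sibling too, as a useful control for future users.
7. Let the siliques dry, harvest each plant separately, and sieve out the debris.
8. Store the seed cool and dry, labelled with accession, allele, parent plant and date. Check germination and genotype in a few offspring before depositing it.

There is no need for a second chamber or an infection test. Go ahead and grow the whole batch at 22°C.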